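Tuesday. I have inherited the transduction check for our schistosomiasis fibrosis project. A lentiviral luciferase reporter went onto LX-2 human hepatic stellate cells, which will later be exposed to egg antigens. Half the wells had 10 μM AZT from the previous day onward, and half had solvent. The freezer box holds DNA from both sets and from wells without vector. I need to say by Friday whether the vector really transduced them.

Can I trust AZT as the control? I couldn't if the vector had gone onto intact schistosomula, since their provirus signal can stay level under antiretrovirals despite integration. I would then need heated vector and junction sequences. But the recipients here are cultured human cells, which take up and activate AZT, so the ordinary test applies.

I'll measure vector copies per host genome in all three sets. Strong suppression by AZT, with clean no-vector wells, will support transduction. An unchanged signal would send me looking for leftover plasmid or spoiled drug.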